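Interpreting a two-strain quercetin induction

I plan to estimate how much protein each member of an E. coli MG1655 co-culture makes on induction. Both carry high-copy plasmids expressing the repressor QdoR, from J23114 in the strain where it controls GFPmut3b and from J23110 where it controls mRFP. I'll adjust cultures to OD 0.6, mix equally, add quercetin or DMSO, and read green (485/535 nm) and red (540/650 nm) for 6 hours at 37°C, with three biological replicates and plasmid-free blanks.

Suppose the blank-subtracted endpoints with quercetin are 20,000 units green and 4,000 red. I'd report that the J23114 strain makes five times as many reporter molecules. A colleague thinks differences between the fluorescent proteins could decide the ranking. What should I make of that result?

Let's write down what each channel measures: the number of cells, times reporter molecules per cell, times the fraction that has matured, times the signal per mature molecule. To turn 20,000 over 4,000 into a molecular ratio, we need those last two factors to match between colours, or to be known. Subtracting plasmid-free blanks does neither.

Could the mismatch reach fivefold? It easily could. Assuming this is mRFP1, GFPmut3b is roughly twice as bright or more at their respective peaks. We then read GFP fairly near its optimum, while reading mRFP, which peaks around 584/607 nm, on the shoulders of both spectra. That could cost another severalfold. Detector sensitivity and gain also differ between channels and could push the ratio either way. Finally, mRFP generally matures more slowly and less completely. The delay is probably a smaller effect after six hours, but the combined bias could erase or reverse our ranking.

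We might take comfort from J23114 being the weaker promoter, since less QdoR should allow more expression. That makes the direction plausible, but quercetin relieves repression in both strains, and it cannot validate the number. We also mixed equally only at the start, so different expression burdens could shift the proportions. That is probably secondary to the optics, but it matters for any per-cell claim.

So your colleague is right: this result establishes neither five times as many molecules nor which strain makes more. We should swap the reporters and compare J23114 with J23110 within each colour, keeping reader settings fixed and measuring endpoint strain proportions. For molecule counts, we need calibration against known amounts of each purified protein with an allowance for immature protein, or quantitative blots using a shared tag. Meanwhile, we can report each strain's quercetin response relative to its own DMSO control, provided that baseline is clearly above the blank.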